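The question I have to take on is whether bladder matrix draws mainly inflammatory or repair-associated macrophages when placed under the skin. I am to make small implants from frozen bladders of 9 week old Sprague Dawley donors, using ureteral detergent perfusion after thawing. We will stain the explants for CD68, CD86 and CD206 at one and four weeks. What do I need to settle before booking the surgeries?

A rushed experiment could credit the matrix with a macrophage response that really reflects cell debris or depleted tissue. If I let the bladders fill during perfusion, each wet milligram will carry two or three times the DNA it would with the apex cut open, and far less collagen and glycosaminoglycan.

Small implants give me no reason to preserve a sac. I'll open the apex by cutting it away, then pump at 3 ml/min into both ureters, starting with 1% Triton X-100 for 6 hours, changing to deionized water for 1 hour and ending with 1% SDS for 2 hours. Washing must be thorough, since residual SDS harms cells.

Even then, about 40 ng DNA/mg wet weight will remain, probably over the standard 50 ng/mg dry weight. That matters for an immune readout, so I'll try nuclease and measure its effect, since a benefit isn't assured. I'll also compare a few filled and opened bladders for DAPI staining, thickness, and dry-weight DNA and collagen. I will plan on opened bladders and book surgery after those checks.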